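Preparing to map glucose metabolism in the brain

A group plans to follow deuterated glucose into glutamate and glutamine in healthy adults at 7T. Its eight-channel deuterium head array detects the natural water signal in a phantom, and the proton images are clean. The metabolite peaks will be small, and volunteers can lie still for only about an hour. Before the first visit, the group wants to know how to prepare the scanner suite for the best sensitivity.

Most people would first record noise with the lights on, press the wall switch and record it again. If the records matched, they would declare the lighting harmless. However, an ordinary switch can leave drivers and power supplies energised. Any interference from these enters both records and goes unnoticed. Clean proton images offer no assurance either, since they are acquired near 300 MHz and deuterium resonates near 46 MHz. The reference must be taken with the lighting isolated at its circuit breaker.

Have facilities staff find and label that breaker, which may be in the technical room. Confirm that operators may use it and that oxygen monitoring, ventilation, the intercom and emergency lighting will remain available.

Load the array with a phantom, close the RF door and record deuterium noise without transmitting. Holding gain and bandwidth fixed, measure with the lights on, with them off at the wall, and with the breaker off. Repeat the cycle to separate real differences from drift. Examine each channel's standard deviation and spectrum, and the covariance between channels.

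Divide each state's standard deviation by the breaker-off value to obtain R. That state keeps 1/R of the signal-to-noise ratio and needs R² times the averaging. An R of 1.3 would stretch a ten-minute map to about seventeen minutes.

Unless the wall switch proves equally quiet, use the breaker at every visit. Settle the volunteer, warn them of the darkness, close the door and isolate the lighting, even if it is already dark. Confirm that you can monitor them, then check a short noise scan against a similarly loaded breaker-off reference. If noise remains high, examine other powered equipment and the door seal. Keep the breaker off throughout acquisition and restore it before bringing the volunteer out. Run prescans and calibration phantoms in the same state, because phantom-derived coil weights assume similar noise covariance.

This practice rests on one installation, so measure the benefit locally and retest after lighting changes.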